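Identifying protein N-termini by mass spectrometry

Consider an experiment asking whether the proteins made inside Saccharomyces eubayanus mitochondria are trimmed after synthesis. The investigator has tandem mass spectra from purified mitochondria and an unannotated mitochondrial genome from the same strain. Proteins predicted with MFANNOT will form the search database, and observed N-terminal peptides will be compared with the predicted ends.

Trimming can be inferred only if the predicted start is right. Given table 3, MFANNOT may begin a gene at an upstream AUA, and the absence of those fictitious residues then resembles cleavage.

The database is therefore built in two stages. First, gene boundaries are defined with table 4 (`-g 4`). Second, the joined exons are translated independently with table 3, so that CUN and AUA yield the correct peptide masses. Starts are checked against the conserved AUG of curated homologs, with alternatives accepted only on direct evidence.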